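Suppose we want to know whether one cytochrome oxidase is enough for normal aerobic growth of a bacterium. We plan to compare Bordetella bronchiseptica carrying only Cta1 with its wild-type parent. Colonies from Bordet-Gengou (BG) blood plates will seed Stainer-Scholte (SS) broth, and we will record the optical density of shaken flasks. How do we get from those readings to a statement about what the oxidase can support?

Begin with how a curve arises. In a simple model, N0 cells are able to start dividing, and they do so at rate μ after a lag L. During exponential growth,

N(t) = N0 × exp[μ(t − L)].

The culture becomes measurable at a cell number Nd, which it reaches at

t = L + ln(Nd/N0)/μ.

A flask can therefore stay clear because μ is near zero, because L is very long, or because N0 is tiny. Our question concerns μ, and a flat trace cannot separate it from the other two terms.

That ambiguity matters here. Cta1-only cells taken directly from BG can give no growth in SS broth. After passage on SS agar they grow, and in shaken, established cultures in air their μ is close to the parent's. If small BG colonies deliver too few living cells, the trouble lies in N0. If altered gene expression makes the change of medium difficult, it could lie in L as well. Neither needs to be true for us to use the route that works:

1. Streak both stocks on BG containing 6% defibrinated sheep blood at 37°C. Give the mutant at least 72 hours, against the parent's usual 48.
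2. Restreak both on SS agar at 37°C until colonies can be picked. This is the decisive step, and including the parent keeps their histories alike.
3. Grow those colonies in supplemented SS broth for 18 hours at 37°C.
4. Dilute to an OD600 of 0.1 and shake in air at 37°C.
5. Within the exponential range, calculate μ = ln(OD2/OD1)/(t2 − t1) from blank-corrected readings.
6. Leave any viable counts on BG for at least 72 hours, since the mutant can remain slow there.

We should judge what Cta1 supports from the slopes of cultures started on SS agar.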